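A procedure applied to a whole population seldom acts on every member, and conclusions go astray when those it misses are counted as reached.

In zebrafish lineage recording, heat and a drug unlock the editing of DNA barcodes. Every embryo is warmed, yet a single shock leaves most barcodes unedited, probably because each pulse switches few cells. Many short pulses greatly improve coverage.

In mouse cortex, small tracer injections identify neurons projecting to lower brain regions but miss the earliest-born group. Assigning all unlabelled cells to the other class can then reverse the apparent birth order. The remedy is to identify that second class with a label of its own.

In both cases, delivering the treatment is mistaken for reaching every target.

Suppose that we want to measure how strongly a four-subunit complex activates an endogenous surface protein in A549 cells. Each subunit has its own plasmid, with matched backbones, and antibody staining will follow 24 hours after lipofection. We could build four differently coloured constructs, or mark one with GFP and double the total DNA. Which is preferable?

The second design infers complete coverage from generous delivery, so any escapers will be averaged in with the responders. The DNA mixture corresponds to the heat shock, and cells short of a subunit to the unswitched cells. Counting them would make the complex seem a feeble activator.

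The fish example might encourage a heavier treatment, but that remedy does not transfer. Lipofected cells already contain thousands of plasmid copies, and extra DNA increases toxicity without improving co-expression. For unknown reasons, only about a third of expressing cells show all four plasmids.

Choose four colours, identifying each component positively as in the cortex. Compensate with single-plasmid transfections, set thresholds with four controls that each lack one plasmid, and read the antibody signal only in live singlets positive for every reporter.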